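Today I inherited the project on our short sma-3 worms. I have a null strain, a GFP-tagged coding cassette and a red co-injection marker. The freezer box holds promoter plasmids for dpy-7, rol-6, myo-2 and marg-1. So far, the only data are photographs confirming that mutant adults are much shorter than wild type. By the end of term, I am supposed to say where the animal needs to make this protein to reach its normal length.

Most people would grab dpy-7 or rol-6 for the hypodermis, and I am tempted too. But what would I learn if the worms stayed short? Those promoters can correct a collagen defect and still fail with a Smad. Perhaps their molt-linked pulses miss the time of need, though that is untested. I will clone elt-3 first and expect incomplete rescue.

I also need mixtures, because a construct that does nothing by itself may add a lot once the pharynx is supplied. I will inject myo-2 plus marg-1 drivers with and without each hypodermal construct. If adding one lengthens the worms further, I will count that as evidence for the hypodermis.

The native promoter will tell me whether my tagged cassette works and how much recovery is attainable. I will pick fluorescent larvae for several lines, grow them at 20°C, and measure at 96 and about 120 hours after egg laying. My score is 100 × (transgenic mean / sibling mean − 1).

Since experience differs between labs, I should run dpy-7 alongside, using the same cassette and allele.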